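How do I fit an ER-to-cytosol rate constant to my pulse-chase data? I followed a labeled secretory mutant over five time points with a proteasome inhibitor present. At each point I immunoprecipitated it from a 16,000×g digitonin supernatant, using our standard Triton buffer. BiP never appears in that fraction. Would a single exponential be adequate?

Fix the input before fitting. BiP-free supernatants can still contain transport vesicles, and Triton opens them, so your points are upper bounds on extracted free protein and may partly track secretory traffic.

Before adding Triton, clear each fresh sample at 100,000×g for 30 minutes at 4°C. Confirm ERGIC-53 removal, and check in an aliquot that trypsin digests your protein without detergent. Fit final supernatant / (final supernatant + both pellets), matched for cell equivalents. The resulting curve describes accumulation under proteasome inhibition, which may differ from normal flux.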